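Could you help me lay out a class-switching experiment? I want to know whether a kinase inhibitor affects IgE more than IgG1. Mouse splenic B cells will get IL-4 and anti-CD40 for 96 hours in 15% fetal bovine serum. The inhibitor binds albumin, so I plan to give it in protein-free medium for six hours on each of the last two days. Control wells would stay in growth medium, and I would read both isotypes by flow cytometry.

The IgE-positive fraction in these cultures depends partly on glucocorticoid activity from the serum. Two 6-hour periods without serum lower it while leaving IgG1 nearly unchanged. Your layout could therefore make an inactive compound look like a selective IgE inhibitor.

The key change is to add 100 ng/mL corticosterone or dexamethasone during both exposures. Either restores IgE switching without adding protein, though not necessarily to the serum level. B-27 at 2% restores it fully, but its albumin would bind your inhibitor.

Start with 10 ng/mL IL-4 and 1 µg/mL anti-CD40, and halve both after 48 hours. For each exposure, wash the cells into protein-free medium containing steroid, 5 ng/mL IL-4, 0.5 µg/mL anti-CD40 and either inhibitor or vehicle. Six hours later, wash them back into serum medium.

Your controls need the same serum-free periods and steroid dose, since steroid itself raises IgE. Dexamethasone also slightly raises IgG1, one of your readouts. I would use corticosterone and measure the inhibitor's effect against those matched vehicle wells.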